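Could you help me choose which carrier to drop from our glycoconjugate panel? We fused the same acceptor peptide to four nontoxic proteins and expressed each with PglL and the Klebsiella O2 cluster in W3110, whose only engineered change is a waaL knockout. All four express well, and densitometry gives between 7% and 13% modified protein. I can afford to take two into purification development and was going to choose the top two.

All four carriers convert poorly in a host lacking only waaL, which suggests a shared limit. W3110 retains native O-antigen genes despite making no O-antigen, and these can suppress O2 conjugate production. Your narrow ranking may not survive their removal.

First verify the ladders with O2 serum and a no-PglL control, and check synthesis in ligase-positive cells. Then knock out wbbH through wbbL by recombineering and excise the cassette. Leave wecA and required precursor genes intact, and make sure the pathway borrows nothing from that block.

Retest every carrier in both backgrounds with matched plasmids and induction, such as 1 mM IPTG at OD600 0.6-0.8 followed by 10-12 hours at 30 °C. From unsaturated, background-subtracted tag blots, calculate ladder/(ladder + unmodified band).

Conjugate can go from a minor species to the main one, although few carriers have been examined and yours may respond differently. Choose your two by purified conjugate sugar per litre in the better host, because percentages can flatter weak expressers. If all remain poor, check PglL levels and glycan supply.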